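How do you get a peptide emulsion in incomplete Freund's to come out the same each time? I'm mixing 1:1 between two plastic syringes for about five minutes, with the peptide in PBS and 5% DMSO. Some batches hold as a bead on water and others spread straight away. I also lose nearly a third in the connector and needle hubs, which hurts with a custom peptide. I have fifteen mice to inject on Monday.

Switch to two small glass Luer-lock syringes, keep everything cold, and mix until it passes the drop test, however long that takes. Five minutes is often borderline, and mineral oil can swell the rubber plungers in plastic syringes, making your strokes inconsistent. Rubber-free plastic syringes also work. Your 5% DMSO is normally fine, provided the peptide stays dissolved after you add PBS.

Mix the IFA stock well, load equal volumes into separate syringes, expel the air and chill them. Push the aqueous phase into the oil first, then pass it back and forth briskly for 10 to 20 minutes, cooling on ice every few minutes. It should turn thick, white and noticeably harder to push. Discard the first drop, which may carry free oil, and check that the next holds on cold water for several minutes. If it spreads, chill and mix for another five. Record the stroke count, and keep the volume and connector the same each time.

Most of your loss is fixed dead volume, so make one batch for all fifteen mice. Use a short, narrow connector and push everything into one syringe before disconnecting. Then backfill fixed-needle syringes, around 27G, or use low dead space 1 mL syringes with 25G needles if it's too stiff. Assuming 100 µL per mouse, make 2 mL to deliver 1.5 mL. At 50 µg per dose, that's 1 mg of peptide in 1 mL, plus 1 mL of IFA. With your current hardware, you'd need about 2.3 mL.

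If batches still vary, try adding the aqueous phase dropwise to the oil while vortexing, then finishing between syringes, though the extra transfer costs some material.

Before Monday, do a practice run with PBS and 5% DMSO alone and count how many doses you actually recover. Make the real batch that morning, keep it on ice, and retest a drop just before injecting.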